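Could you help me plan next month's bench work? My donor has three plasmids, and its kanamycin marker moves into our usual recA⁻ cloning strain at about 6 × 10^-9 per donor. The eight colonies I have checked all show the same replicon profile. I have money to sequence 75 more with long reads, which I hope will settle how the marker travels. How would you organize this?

I would sequence 25 from each of three counterselectable recipient lineages, all crossed with the same four donor cultures. With transfer so scarce, your uniform profile could reflect the recipient, and even another recA⁻ cloning strain might give different plasmids. Extra sequencing in one background cannot reveal that. Not every lab sees this, so compare the three sets yourself.

Afterward, transform each distinct product into a single plasmid-free strain and cross it with both a standard recipient and the one it came from. If transfer soars, a rare rearrangement was probably your original bottleneck.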